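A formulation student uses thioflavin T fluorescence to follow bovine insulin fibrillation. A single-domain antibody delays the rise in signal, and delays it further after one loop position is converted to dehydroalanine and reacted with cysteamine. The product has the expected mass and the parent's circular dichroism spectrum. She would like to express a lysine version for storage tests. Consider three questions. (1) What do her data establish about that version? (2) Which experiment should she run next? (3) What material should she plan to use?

Curves from a dehydroalanine adduct describe a mixture, because the alpha carbon becomes planar and thiol addition then restores it in both D and L forms.

1. They establish very little about lysine, which ribosomes install only as L. The extra delay could come from the D form or from a loop subtly rearranged by the reactions. Neither explanation is proven, and neither mass nor circular dichroism excludes them.

2. She should titrate four proteins on one plate: the parent, the adduct, the lysine mutant and that mutant after identical chemical treatment. The fourth reveals whether processing alone helps. Unseeded curves report on nucleation and growth together, while wells with about 30% preformed seeds isolate elongation. Lysine qualifies only if it gives the same dose response and inhibits the same steps.

3. She should plan to express and modify the cysteine precursor, allowing for lysine to lose the whole improvement and perhaps some original activity. Such failure is documented too narrowly to predict its likelihood, so her own plate must settle the matter.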